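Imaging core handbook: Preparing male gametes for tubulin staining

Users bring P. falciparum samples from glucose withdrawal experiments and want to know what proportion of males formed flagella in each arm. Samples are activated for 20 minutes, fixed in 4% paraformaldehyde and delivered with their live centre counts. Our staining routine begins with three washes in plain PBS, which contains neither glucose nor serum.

1. Confirm the fixation time on the sample sheet. Wash composition matters while gametocytes are alive and have yet to exflagellate. At that stage, serum-free medium makes the response unreliable and 10% serum supplies enough glucose to mask withdrawal, so about 0.1% is used. These cells were fixed after activation, and their outcome can no longer change.
2. Wash three times in plain PBS as usual. Fixed cells need neither fuel nor serum support, so no supplement is required.
3. Settle the cells on coated coverslips and pipette gently, because flagella can break off.
4. Permeabilise, block and stain for tubulin and DNA by the standard routine. Any glucose in a blocking serum is harmless, since it cannot restart development.
5. Image all arms with identical settings and coded labels, so that handling and expectation do not bias the comparison.
6. Score males with emerged flagella separately from those that are merely round, because glucose-deprived males can round up and then arrest. Return these proportions alongside the user's live counts.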